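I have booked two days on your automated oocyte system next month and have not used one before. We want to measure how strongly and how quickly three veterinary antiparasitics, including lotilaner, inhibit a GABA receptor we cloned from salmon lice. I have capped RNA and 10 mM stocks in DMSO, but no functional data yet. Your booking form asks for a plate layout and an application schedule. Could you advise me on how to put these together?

I would use day one to establish the GABA response and find the drug range, and day two for replicates. Try to check expression on a manual rig beforehand, since a silent clone could cost you both days.

1. Inject about 10 ng RNA in 50 nl per oocyte two to four days ahead, and keep them at 16 to 18 °C. Prepare about 80 per day, ideally from two frogs, plus eight water-injected controls.

2. For day one, list ND96 buffer and eight GABA concentrations from 1 µM to 3 mM in half-log steps. Clamp at -60 mV and apply each for 20 seconds with two-minute washes, longer if recovery is incomplete. Use the EC50 for the main runs.

3. For the drug schedule, enter four GABA control pulses, five with GABA plus drug, and two washout pulses, using the same timing. Keep drug in the buffer between the five test pulses. The last gives strength, and the progression gives onset, so measure peak and end current for each pulse separately. Use one concentration per oocyte, because block may barely reverse.

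4. Scout each drug at 10 nM, 100 nM and 1 µM that afternoon. At roughly 30 minutes per oocyte, expect at most 16 per recording channel per day.

5. For day two, give each condition its own group of solution wells containing GABA, drug alone and GABA plus drug. Three concentrations per drug plus vehicle, with five oocytes each, makes 50 interleaved recordings. Mark concentrations as provisional. With fewer than four parallel channels, plan an overnight run or prioritize lotilaner.

Onset may not be a steady decline. On the fly receptor, lotilaner arriving with low GABA can enlarge the first response and inhibit only later ones. Yours may differ, so if time allows, add wells to test a few fresh oocytes at EC10, where an increase is easier to see. Give five 30 second controls at one-minute intervals, then five with 100 nM lotilaner or vehicle, without preincubation.

Keep DMSO at 0.1% everywhere, making serial dilutions in DMSO before the final 1:1000 step. These drugs tend to stick to plastic, so prepare them fresh, preferably in glass. Calculate volumes from flow rate and application time, plus dead volume and 20% spare.

Bring picrotoxin as a reference blocker at 100 µM. If currents are below about 100 nA, try 25 ng RNA and longer incubation, which is easier if your days are a week apart.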